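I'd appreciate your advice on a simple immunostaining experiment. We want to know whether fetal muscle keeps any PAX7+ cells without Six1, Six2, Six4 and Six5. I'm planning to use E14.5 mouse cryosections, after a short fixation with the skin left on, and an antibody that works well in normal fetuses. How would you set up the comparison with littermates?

Test the pretreatment on the mutants themselves, because standard citrate retrieval can leave their PAX7+ cells invisible while staining littermates normally. Cold acetone can reveal those cells, though the evidence is thin. Prepare both genotypes identically, then try citrate, acetone and the pair together on adjacent sections, each with a no-primary control. For acetone, allow 10 minutes at −20°C and 10 minutes to dry. Count both genotypes with whichever treatment uncovers the most specifically labeled nuclei, staying with citrate if nothing beats it. If all are blank, conclude absence only once an independent progenitor marker confirms it.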